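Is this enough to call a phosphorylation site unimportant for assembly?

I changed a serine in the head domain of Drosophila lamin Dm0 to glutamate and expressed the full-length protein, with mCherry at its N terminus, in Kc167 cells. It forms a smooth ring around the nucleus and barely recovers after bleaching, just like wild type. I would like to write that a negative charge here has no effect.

Reading a stable ring as normal assembly overlooks Dm0's farnesyl anchor, which can produce both the ring and the slow recovery even when polymerization is poor. Change the CaaX cysteine to serine in both wild type and your mutant. Then repeat the imaging and bleaching with all four constructs at similar expression, comparing within each background. A difference confined to the unanchored pair suggests compensation by the anchor. Evidence for such masking is limited, but this tests it directly. For now, write that the farnesylated mutant showed no difference and that anchoring might hide one.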